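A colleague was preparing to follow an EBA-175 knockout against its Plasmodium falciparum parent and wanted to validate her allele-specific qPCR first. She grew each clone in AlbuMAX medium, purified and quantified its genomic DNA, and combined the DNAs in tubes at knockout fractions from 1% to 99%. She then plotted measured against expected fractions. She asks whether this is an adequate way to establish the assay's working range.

Compare replicate readings with the known fractions, and accept the range over which they are accurate and precise. Her design does this properly. The choice between AlbuMAX and human serum matters when living lines compete, because the supplement can greatly change the cost of losing an invasion ligand. Her ratios were set by pipetting purified DNA, so no growth difference could shift them. Standards from serum-grown parasites would add nothing. She should record the upper and lower quantification limits and exclude later readings that fall outside them.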